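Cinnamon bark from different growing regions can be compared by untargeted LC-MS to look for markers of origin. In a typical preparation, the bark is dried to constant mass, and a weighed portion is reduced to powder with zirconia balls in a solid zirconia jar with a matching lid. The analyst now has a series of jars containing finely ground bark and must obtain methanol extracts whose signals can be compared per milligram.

Whether solvent may be added to a grinding vessel depends on what the vessel is made of. Plastic tubes are abraded by steel beads during dry milling and afterward shed contaminants into organic solvent. The resulting ion suppression cannot be undone by blank filtering, so powder prepared that way is first weighed into a clean tube. A zirconia jar presents a ceramic surface, and this source of contamination is absent. Direct extraction is appropriate and recovers the bark adhering to the wall.

Add the same measured volume of methanol to every jar, cover, and sonicate for an hour in an ice bath. Centrifuge the slurry, evaporate a fixed portion of the clear liquid under vacuum at room temperature, and dissolve the residue in 100 µL of 1:1 acetonitrile and water.

Because jars are reused, clean them thoroughly between samples and include blanks prepared in jars without bark. Retain only features at least threefold as intense as in those blanks. The entire weighed portion has been extracted, so the correct normalization is intensity divided by initial dry bark mass.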